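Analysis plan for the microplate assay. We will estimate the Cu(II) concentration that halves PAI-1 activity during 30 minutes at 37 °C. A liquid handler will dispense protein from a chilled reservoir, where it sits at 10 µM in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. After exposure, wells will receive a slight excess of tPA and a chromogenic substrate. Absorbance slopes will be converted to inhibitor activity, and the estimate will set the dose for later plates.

The primary estimate will come from wells containing 100 mM ammonium sulfate. Filling wells with reservoir buffer would suppress copper inactivation, moving the midpoint from around 150 µM to beyond 1000 µM. The handler will therefore combine 16 µL of cold stock with 24 µL of pH-corrected, copper-containing 17 mM MOPS only as exposure begins. We will normalise to matched copper-free wells and interpolate 50% activity against log dose. Because these expectations derive from gels, our pilot will include both salt levels, plus wells without PAI-1 to detect copper interference.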